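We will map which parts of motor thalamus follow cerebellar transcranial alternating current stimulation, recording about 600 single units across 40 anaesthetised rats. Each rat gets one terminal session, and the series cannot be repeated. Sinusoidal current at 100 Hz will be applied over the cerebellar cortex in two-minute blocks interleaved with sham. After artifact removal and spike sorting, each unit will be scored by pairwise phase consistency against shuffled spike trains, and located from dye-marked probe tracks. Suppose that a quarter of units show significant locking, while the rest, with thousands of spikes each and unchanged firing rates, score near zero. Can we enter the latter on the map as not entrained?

I first need to ask what a score near zero excludes. Pairwise phase consistency is not biased by spike count, and with thousands of spikes its sampling error is small, so low power is a poor explanation. The locked quarter suggests that stimulation reaches the circuit, provided those units are not residual artifact. Anaesthesia limits the map to the anaesthetised state but does not invalidate it. Unchanged rates add little, since stimulation can rearrange spike times without changing their number.

The statistic itself is more troublesome. It averages the cosine of the phase differences between spikes, so it measures concentration around one preferred phase. If a unit fires equally at two phases half a cycle apart, same-phase pairs contribute plus one and opposite-phase pairs contribute minus one. A perfectly locked unit then scores about zero, however many spikes I collect, and shuffling will not reveal it.

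Could that happen here? The cerebellar cortex is folded, so Purkinje cells on opposing walls of a folium lie in opposite orientations to the field and can be driven on opposite half-cycles. Their outputs converge in the deep nuclei, which project to motor thalamus. A thalamic cell could therefore be modulated twice per cycle, at 200 Hz, with no change in mean rate. I cannot say how common this will be, but it would probably follow anatomical connectivity and could create whole false silent regions on the map.

Fortunately, testing it needs no more rats, provided we save the raw recordings with the synchronised stimulus waveform. I would inspect each unit's cycle histogram and compute phase consistency on doubled phases, against shuffles and sham with correction for the added tests. Because artifact removal can itself delete spikes twice per cycle, I would also pass spikes inserted at random phases through the same pipeline and check that recovery is uniform.

On the present score alone, I would not enter these units as not entrained, because there is a real risk of mislabelling strongly locked cells. I would reserve that label for units that also show flat histograms and no harmonic locking.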